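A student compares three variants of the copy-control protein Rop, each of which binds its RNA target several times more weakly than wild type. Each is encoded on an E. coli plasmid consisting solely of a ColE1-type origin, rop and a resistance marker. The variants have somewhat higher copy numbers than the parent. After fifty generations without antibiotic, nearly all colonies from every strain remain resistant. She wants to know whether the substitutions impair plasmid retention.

Question 1. When can good retention conceal a segregation defect?

It can do so when weakened partition proteins are expressed beside their own centromere. Such alleles should also be tested by supplying the operon from a separate low-copy vector to a plasmid that retains only the centromere from that locus.

Question 2. Does this student need that arrangement?

She does not, because her plasmid has neither partition genes nor a centromere. It is inherited by having enough copies that both daughters usually receive some. Weakening Rop tends to raise copy number, so good retention is what she should expect.

Question 3. How should she analyse and state her result?

She should use the existing constructs and calculate L = 1 − (F₅₀/F₀)^(1/50) for replicate cultures, where F is the resistant fraction and L is loss per generation. Where no sensitive colonies appear, she should give a detection limit. If the rates match the parent's within error, she can conclude that the substitutions cause no detectable retention defect under these conditions.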